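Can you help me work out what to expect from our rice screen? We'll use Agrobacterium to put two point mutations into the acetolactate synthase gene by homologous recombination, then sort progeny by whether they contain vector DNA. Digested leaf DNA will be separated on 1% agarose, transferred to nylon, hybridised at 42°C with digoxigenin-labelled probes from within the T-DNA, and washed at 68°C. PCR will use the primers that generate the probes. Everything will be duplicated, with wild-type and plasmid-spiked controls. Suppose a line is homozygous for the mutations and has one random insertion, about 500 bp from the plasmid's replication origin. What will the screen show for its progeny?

The first thing to trace is what each detection reagent can recognise. I take your insertion to be a roughly 500 bp piece of the replication origin region. That lies in the vector backbone, outside the T-DNA borders. Agrobacterium can transfer backbone, and fragments can integrate without a recognisable T-DNA beside them.

Digestion, electrophoresis and transfer will put the genomic fragment carrying that piece onto the nylon like any other. Your probes, however, contain only T-DNA sequence, so they have nothing to pair with there. The 68°C wash and the digoxigenin detection aren't the limitation, and relaxing the stringency would mainly add background. The PCR shares the blind spot, because its primers amplify the same regions as the probes.

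The controls won't warn you. The spiked plasmid contains the T-DNA and will give good signals, while wild type will give none from vector sequences. If a probe includes acetolactate synthase sequence, it will also detect the native gene in every plant, which says nothing about this insertion.

You should therefore expect all the progeny to carry both mutations and to score as vector-free by both Southern blot and PCR. If the parent is hemizygous for the insertion and is selfed, about three quarters will actually carry it, comprising one quarter homozygotes and one half hemizygotes. Only a quarter will really be free of it, and your screen won't tell you which. Before calling any plant vector-free, add probes tiling the whole plasmid and backbone PCRs that include the origin, and check sensitivity with a short target at single-copy level. Alternatively, sequence candidate genomes and search against the full plasmid, confirming plant-vector junctions to exclude residual bacterial DNA.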